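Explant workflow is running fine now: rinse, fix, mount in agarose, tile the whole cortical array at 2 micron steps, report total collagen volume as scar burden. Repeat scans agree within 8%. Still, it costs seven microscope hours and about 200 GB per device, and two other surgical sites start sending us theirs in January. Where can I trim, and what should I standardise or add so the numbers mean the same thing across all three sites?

Trim the z sampling first. Reanalyse five or six existing scans using every second or third plane and 2 by 2 binning, and keep the coarsest setting that stays within your 8% without bias and leaves vessels traceable. Steps of 6 microns should take about two and a half hours and, with binning, under 20 GB.

The bigger issue is that your 8% covers only imaging. You measure the collagen that came out with the device, so extra dura, or normal pia pulled over the tips, will count as scar. Call it retained collagen, and report the back, underside, shanks and tips separately within fixed boundaries, normalised to intact device area.

To identify pia, request photographs of the cortex before and after insertion. Trace vessels in the view facing the tips and overlay them, mirrored. Matching paths indicate pia, though scar may coexist, and large late spikes there suggest displacement at removal. Keep that membrane out of scar scores, and label tissue you cannot test as unresolved.

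Agree on one cutting margin and removal method, and ask for photographs of the array in place, the fresh explant and the tissue bed. A short form should capture implant duration, dural substitute, resistance, and tissue trimmed or left behind. Where the bed is available, use histology to see what you are missing.

Send identical kits specifying a gentle PBS rinse, immediate fixation in 4% formaldehyde for 24 hours, and chilled shipping in PBS with the tips protected. Image centrally with fixed orientation, settings and segmentation, plus a reference specimen each session. Include site in the analysis, and have each team ship a practice device before January.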